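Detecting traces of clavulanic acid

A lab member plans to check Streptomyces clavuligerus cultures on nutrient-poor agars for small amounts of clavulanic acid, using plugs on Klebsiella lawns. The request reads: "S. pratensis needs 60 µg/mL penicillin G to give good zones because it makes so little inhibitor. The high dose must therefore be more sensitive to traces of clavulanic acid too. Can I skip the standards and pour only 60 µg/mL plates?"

Run the standards first. Soy agar plugs of S. pratensis do show activity mainly at 60 µg/mL, but that strain makes no detectable clavulanic acid. Scarcity is one possible explanation for its behavior, and its particular inhibitor's stability, uptake or kinetics are others.

1. Apply equal volumes of a twofold clavulanic acid dilution series to matched lawns at 6 and 60 µg/mL penicillin G. This directly tests whether the higher dose helps with your compound.
2. Include diluent blanks and sterile plugs, and inspect the lawn at 60. Poor growth or clearing around a blank would make zones unreliable.
3. Find the smallest amount that repeatably gives a clear zone at each dose. The higher dose is more sensitive only if that amount is lower.
4. Test culture plugs without penicillin as well, because antibacterial products can also clear a lawn.
5. Before calling a culture negative, obtain readings at 0, 6 and 60, and note its medium and age, since activity can depend on both.
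6. Adopt 60 µg/mL for routine trace detection if the standards show an advantage. Otherwise, keep 6 µg/mL.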